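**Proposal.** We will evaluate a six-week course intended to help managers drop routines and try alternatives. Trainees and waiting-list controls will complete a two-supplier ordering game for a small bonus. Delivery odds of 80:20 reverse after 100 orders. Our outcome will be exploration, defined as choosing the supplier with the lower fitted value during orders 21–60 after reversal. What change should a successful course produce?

**Review.** The course targets two traits, and both feed this outcome. When an index has a second contributor, differences in that contributor can hide or even reverse the effect of interest. Neanderthal ancestry maps can suggest favourable selection at fine scales, probably because segments are easier to detect in some regions than others.

Here, controls who keep their routines could earn the higher "exploration" score. A successful course might raise the outcome, lower it or leave it unchanged, and could be wrongly abandoned.

After reversal, the lower-valued supplier is usually the old favourite, so habit counts as exploration. Your delay does not prevent this, because habit can persist for dozens of orders after values are relearned.

Please specify two predictions. More exploration should increase lower-value choices on the plateau before reversal. Weaker habit should reduce choices of the old supplier after values cross, although faster relearning could too. Report these separately with their denominators, and simulate each change alone to check that your analysis distinguishes them.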